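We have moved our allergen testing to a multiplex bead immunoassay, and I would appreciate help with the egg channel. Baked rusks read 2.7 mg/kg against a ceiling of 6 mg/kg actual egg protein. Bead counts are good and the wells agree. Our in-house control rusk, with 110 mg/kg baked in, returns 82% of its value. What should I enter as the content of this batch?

Leave it unreported and hold the batch, which fails if recovery is under 45% (2.7/6). Baked egg can be recovered only half as well at a few mg/kg as near 100, so using 82% risks a twofold underestimate that agreeing wells cannot reveal. Beads still rely on extraction and antibody binding, although the effect on your platform needs measuring. Add egg before baking to make rusks at 0, 3, 6, 12 and 30 mg/kg finished weight. Extract them repeatedly beside the batch, and interpolate its content between the two references whose readings enclose it.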